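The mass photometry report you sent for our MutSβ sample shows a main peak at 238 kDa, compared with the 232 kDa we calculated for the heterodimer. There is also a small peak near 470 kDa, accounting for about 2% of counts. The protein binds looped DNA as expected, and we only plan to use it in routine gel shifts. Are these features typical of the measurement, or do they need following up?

Both features are typical, and neither needs following up for routine gel shifts. The measured 238 kDa is 2.6% above the calculated mass, within the roughly 5% error usual for mass photometry, so it fits the heterodimer well.

The peak near 470 kDa is twice that mass. It most likely represents a little association between heterodimers, or occasionally two molecules landing close together and being counted as one. At 2% of counts, it is too minor to affect your experiments, and the expected binding to looped DNA is good evidence that the preparation is functional.

Go ahead and use it. Keep it in single-use aliquots at −80 °C, since repeated freezing and thawing can reduce activity.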